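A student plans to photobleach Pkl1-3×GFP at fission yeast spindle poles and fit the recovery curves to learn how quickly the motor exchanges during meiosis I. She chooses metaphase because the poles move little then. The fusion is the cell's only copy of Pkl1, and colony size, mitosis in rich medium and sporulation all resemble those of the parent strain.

**Do her controls justify bleaching at metaphase?**

No. Expect partial loss of Pkl1 function in meiosis I, with shorter spindles, longer metaphase and anaphase protrusions in virtually all zygotes. Spores often form regardless.

**What should she do first?**

She should film tagged and untagged strains with labeled tubulin through rich-medium mitosis, mating-medium mitosis and meiosis I, comparing length, duration, velocity and protrusions phase by phase.

**When should she measure recovery?**

She should use only a phase that matches the untagged strain, probably assembly. Metaphase kinetics need another, validated fusion.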